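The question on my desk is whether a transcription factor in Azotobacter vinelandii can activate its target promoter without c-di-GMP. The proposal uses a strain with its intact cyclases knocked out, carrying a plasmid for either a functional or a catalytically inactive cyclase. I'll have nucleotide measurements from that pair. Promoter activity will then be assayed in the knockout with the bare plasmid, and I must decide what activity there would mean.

A c-di-GMP reading from cells making an inactive cyclase need not describe the same cells with bare plasmid. In cultures of Shigella flexneri missing its intact cyclases, the first is below detection and the second is around wild type. I could therefore claim that our factor works without its ligand while assaying cells that contain plenty. The mechanism is unknown, labs have mixed results, and I can't assume either outcome in Azotobacter.

So I'll measure nucleotide and promoter activity in the same matched cultures: knockout with bare plasmid, inactive cyclase or functional cyclase, and wild type with bare plasmid. Comparing each construct with bare plasmid gives its overall effect, and comparing the constructs tests the role of catalysis. I also need the detection limit and a second, independent nucleotide assay.

Even if both controls are undetectable, I can only say that the promoter works below that concentration. If they differ, I'll report both with bare plasmid as the baseline. If that baseline contains c-di-GMP, I won't call the activation independent of it.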